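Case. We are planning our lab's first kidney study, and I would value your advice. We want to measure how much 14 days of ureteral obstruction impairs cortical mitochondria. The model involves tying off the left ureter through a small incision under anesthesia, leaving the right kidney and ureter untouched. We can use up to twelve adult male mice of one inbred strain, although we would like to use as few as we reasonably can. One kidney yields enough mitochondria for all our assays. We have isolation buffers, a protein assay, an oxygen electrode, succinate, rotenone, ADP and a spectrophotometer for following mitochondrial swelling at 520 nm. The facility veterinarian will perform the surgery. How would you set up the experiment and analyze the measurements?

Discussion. The tempting design compares each obstructed kidney with its untouched partner, which saves mice and cancels variation between animals and preparation days. Yield is no obstacle, since one kidney supplies every assay, and natural differences between left and right should be small beside this injury.

However, tying the left ureter also makes the right kidney do nearly all the filtering for two weeks. It is established physiology that this kidney grows and reabsorbs more sodium, work powered largely by cortical mitochondria. Their performance per milligram could rise with adaptation or fall with stress. I cannot predict the direction, and the shift may be modest, but you are asking how much function is lost, and adding more pairs would never expose a shifted baseline. That justifies a few sham animals.

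The preparation also limits interpretation. Obstructed cortex becomes fibrotic and inflamed, so its pellet may contain more nonmitochondrial protein, lowering respiration per milligram even if the mitochondria are sound. The ratio of ADP-stimulated to resting respiration cancels that dilution and needs no extra reagent. Rotenone is present in all samples, so it does not confound the comparison, although with succinate it means that your result says nothing about complex I.

I would use eight mice, randomizing four to obstruction and four to the same operation without ligation. I am fairly confident that this will detect the large deficit expected at 14 days, though it will not resolve subtle changes. Stagger surgery so that you process one mouse from each group per day, preparing cortex from both kidneys separately. Measure succinate respiration with rotenone before and after ADP, and follow swelling as the fractional fall from starting absorbance.

Make the respiratory control ratio your primary outcome, with rates per milligram and swelling alongside, and average technical repeats within each kidney. Comparing right kidneys between groups will give a rough indication of compensation. Your main estimate of impairment should be obstructed left kidneys against sham left kidneys, reported with a confidence interval and with the mouse as the unit.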